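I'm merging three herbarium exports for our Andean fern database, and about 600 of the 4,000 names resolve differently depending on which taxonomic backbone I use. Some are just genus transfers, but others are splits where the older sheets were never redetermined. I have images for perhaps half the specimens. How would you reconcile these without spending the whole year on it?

I would adopt one backbone, automate the transfers, and examine specimens only where a split affects your results. World Ferns is a sensible choice, with recent monographs overriding it where needed.

1. Keep each original determination, determiner and date untouched, and add the accepted name and backbone version in separate fields.
2. Match names with their authors, then group the 600 conflicts by basionym. Names sharing one can be converted in bulk, as can straightforward lumps, unless the species was also split.
3. For each split, record the revision, its date, and the segregates' ranges and elevations. Accept determinations that follow that revision. Assign older sheets by locality only where just one segregate occurs, and flag these as inferred so they are excluded from tests of range limits.
4. Match collector and number across your exports, Tropicos and the Pteridophyte Collections Consortium portal. A specialist may already have redetermined a duplicate, which is especially useful for unimaged sheets, though watch for mixed gatherings.
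5. Use images where segregates overlap, starting with rare species and outlying records. Skip splits that depend on spores or fine scale characters.
6. Leave the remainder as sensu lato aggregates, and request photographs or specialist opinions only for critical sheets.

Budget about a week for matching and four to six for splits, tackling those with the most specimens first.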